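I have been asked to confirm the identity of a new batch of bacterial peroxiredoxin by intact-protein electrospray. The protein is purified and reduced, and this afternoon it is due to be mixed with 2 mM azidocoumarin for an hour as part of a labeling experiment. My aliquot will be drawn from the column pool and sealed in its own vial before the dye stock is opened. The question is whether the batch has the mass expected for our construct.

The combination of a reduced peroxiredoxin and millimolar azidocoumarin makes me pause. That pairing modifies a bacterial peroxiredoxin within an hour, even with no copper or alkyne. It gives an adduct assigned as protein plus reagent minus N₂, along with a species 32 Da below the parent. In a spectrum of such a mixture I would have to look for both.

But the reaction requires contact, and my aliquot comes straight from the column pool. It will never have met the dye. The ordinary parent mass is the right target, and this measurement needs neither a dye control nor an azide incubation.

First, I will calculate the average mass of the construct, including any tag that remains on it and with the cysteines reduced. I will also write down the value without the initiator methionine, about 131 Da lower, since bacterial expression often removes that residue.

Second, I will check the instrument calibration with our usual protein standard and run a solvent blank to make sure that nothing is carrying over from the previous user.

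Third, I will desalt the aliquot into water and acetonitrile with 0.1% formic acid, working promptly so that the protein has little time to oxidize.

Fourth, I will acquire the charge-state series and deconvolve it over our normal broad window, wide enough to include truncated protein and any disulfide-linked dimer. I will confirm that several charge states support the main peak.

Finally, I will compare that peak with the calculated mass, using the facility's usual tolerance. A mismatch would send me to the usual suspects, such as the wrong clone, proteolysis or oxidation. A dye added later to another tube cannot explain it.

I am running the standard identity check, and if the mass agrees I will release the batch for this afternoon.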